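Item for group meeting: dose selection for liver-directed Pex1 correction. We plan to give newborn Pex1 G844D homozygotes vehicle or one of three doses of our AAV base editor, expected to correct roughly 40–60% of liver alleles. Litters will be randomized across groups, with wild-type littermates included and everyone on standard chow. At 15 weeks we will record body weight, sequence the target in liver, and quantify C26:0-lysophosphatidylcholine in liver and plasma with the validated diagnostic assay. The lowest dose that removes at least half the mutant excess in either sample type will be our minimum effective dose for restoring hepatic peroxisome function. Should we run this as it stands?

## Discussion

What has to hold for this rule to find the right dose? Editing must restore peroxisomes in hepatocytes. That must lower C26:0-lysophosphatidylcholine, and the fall must track the degree of rescue.

Is the editing enough? Probably. The disease is recessive, so one corrected allele should rescue a cell. Will liver growth dilute the AAV? Yes, but edits are inherited, and sequencing checks them. Could the mutant excess shrink with age? It could, but vehicle and wild-type animals will show that.

So does this lipid report on hepatocytes? Here I hesitate. Diagnostic validation shows that it separates affected from unaffected individuals. It doesn't show that it responds when mainly one organ is repaired. Uncorrected tissues will keep making very long chain fatty acids and can supply plasma. Does sampling liver get around that? Only partly. Liver takes up circulating lipids, and a homogenate includes blood, nonparenchymal cells and unedited hepatocytes. Corrected cells might clear enough to halve the excess, but both samples could also stay high together. I would then see good editing with little response, and no control would tell me whether the dose or the marker had failed.

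What would be more specific? Shortening C27 bile acid intermediates to mature C24 bile acids requires peroxisomes and happens essentially in hepatocytes. The intermediates DHCA and THCA should therefore fall as those cells are corrected, without any special diet. Body weight is too indirect to do this job.

I would keep the animals and doses but change the decision rule before starting. I see a substantial risk, though no certainty, that it would overestimate the minimum dose or reject all three. Define hepatic rescue by the fall in liver DHCA and THCA, and keep C26:0-lysophosphatidylcholine as a secondary outcome.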